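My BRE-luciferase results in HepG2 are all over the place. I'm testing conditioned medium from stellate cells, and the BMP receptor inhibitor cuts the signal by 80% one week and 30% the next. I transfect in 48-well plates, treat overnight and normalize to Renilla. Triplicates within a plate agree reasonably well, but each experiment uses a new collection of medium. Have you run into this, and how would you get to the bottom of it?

The likeliest cause is variation between collections, since stellate cells change their output of BMPs, antagonists and TGF-β as they activate.

1. Test several collections on one plate, with and without inhibitor, alongside unconditioned medium and 10 ng/mL BMP6. Differences there implicate the medium, whereas BMP6 inhibition that drifts between weeks implicates the assay or inhibitor stock.
2. Check raw firefly and Renilla values, and subtract the inhibited control-medium baseline. Weak induction or shifting Renilla can distort percentages.
3. Add Noggin and SB-431542 separately to identify BMP and TGF-β contributions, remembering that BMP6 and BMP9 resist Noggin.

Then standardize passage, density and collection time, use 0.1 to 0.5% serum, and freeze single-use aliquots, including a pooled reference. If scatter persists, measure phospho-SMAD1/5 at one hour to bypass transfection.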